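A fly geneticist naturally trusts a failed behavioural rescue that recurs with another activator inserted elsewhere. However, both constructs may carry an enhancer fragment that itself impairs the behaviour, by an unknown mechanism.

A mycologist likewise trusts two calcineurin inhibitors that only slow a strain modestly. Yet deleting the enzyme can hurt far more, possibly because both drugs struggle to reach it. Each pair of tests has one way of failing together.

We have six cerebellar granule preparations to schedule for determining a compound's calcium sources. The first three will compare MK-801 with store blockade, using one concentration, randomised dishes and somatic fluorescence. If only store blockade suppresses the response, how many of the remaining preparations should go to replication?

The correspondence is:

- **What changes:** the activator, the inhibitor or the calcium blocker.
- **What stays:** the fragment, the need to act inside the fungus or the somatic readout.
- **What gets underestimated:** rescue, enzyme dependence or influx.

Identical repeats would only add confidence to an incomplete answer. Somata can show full store dependence and no MK-801 effect while NMDA receptors carry substantial influx, probably into neurites.

Give all three remaining preparations to a broader design. Split each between imaging somata, neurites and the whole field, and measuring ten-minute ⁴⁵Ca uptake. Cover several concentrations with no blocker, 0.5 µM MK-801, store blockade and both. Reserve wells for blockers alone, which shift basal uptake, and subtract these before judging whether MK-801 prevents entry.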